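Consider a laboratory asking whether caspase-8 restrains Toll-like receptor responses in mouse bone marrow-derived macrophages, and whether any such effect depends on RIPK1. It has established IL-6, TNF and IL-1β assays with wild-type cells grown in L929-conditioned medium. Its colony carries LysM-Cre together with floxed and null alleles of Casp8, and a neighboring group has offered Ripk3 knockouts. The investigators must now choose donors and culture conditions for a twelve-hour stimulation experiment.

Cytokines in a culture supernatant come from whichever cells survived differentiation. Because early myeloid progenitors require caspase-8, the customary flox/null design may defeat itself. One excision could kill a progenitor, leaving cells that escaped Cre to populate the dish. Two floxed alleles may defer complete loss to a stage that tolerates it. L929 medium adds variable M-CSF and undefined components.

Blocking necroptosis throughout is a costly remedy, since Ripk3 deletion and necrostatin-1 each suppress much of the cytokine phenotype. Nor does the inhibitor Z-IETD-FMK faithfully mimic deletion. The following procedure leaves RIPK1 and RIPK3 intact, and its first two steps matter most.

1. Breed Casp8 flox/flox LysM-Cre donors and Cre-negative flox/flox littermates, excluding the null allele.
2. Grow marrow in 100 ng/mL recombinant M-CSF, roughly five times a routine dose, in DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate and antibiotics.
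3. On day 6, transfer 1.75 million cells to each well of six-well plates.
4. Verify deletion in these cells by PCR and immunoblot, and compare yield and macrophage markers with controls.
5. On day 7, add 10 ng/mL LPS, 5 µg/mL imiquimod or 5 µg/mL CpG. Give parallel wells 30 µM necrostatin-1 at the same time to test RIPK1 dependence.
6. Measure cytokines and LDH at 3, 6 and 12 hours. Include unstimulated wells, where deficient cells also die more.

Expect increased IL-6 and TNF, reduced IL-10 and IL-12/23p40, and IL-1β release without added ATP.

Results are mixed across laboratories, and both the timing explanation and the need for so much M-CSF remain unproven. Pilot the whole combination, and reduce the dose only after comparing yield and deletion. If either stays poor, consider a Ripk3- or Mlkl-deficient background with matched controls, accepting that the phenotype may change. The procedure does not apply to germline or early hematopoietic deletion.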